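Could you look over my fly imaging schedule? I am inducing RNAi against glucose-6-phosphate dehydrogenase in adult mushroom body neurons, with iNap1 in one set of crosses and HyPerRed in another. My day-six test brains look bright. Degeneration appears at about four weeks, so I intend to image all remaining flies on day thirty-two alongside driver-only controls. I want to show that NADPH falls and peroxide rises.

Spread those flies across several ages. Prolonged knockdown can leave both sensors dark while ageing controls fade less, which would falsely suggest reduced peroxide. Evidence is limited and the onset unknown, so test each genotype at each age against sensorless brains. In permeabilized tissue, try 100 µM cumene hydroperoxide then 40 µM NADPH for iNap1, and 600 µM peroxide then 10 mM pyruvate for HyPerRed. Keep only ages where every group is visible and responds, and list dark brains by genotype as unmeasurable. For day thirty-two, measure damage with 4-hydroxynonenal staining divided by N-cadherin.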